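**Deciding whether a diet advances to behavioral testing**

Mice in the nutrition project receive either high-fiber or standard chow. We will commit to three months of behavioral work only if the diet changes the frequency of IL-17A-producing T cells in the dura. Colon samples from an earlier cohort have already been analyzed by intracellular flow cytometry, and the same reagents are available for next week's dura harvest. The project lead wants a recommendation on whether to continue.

A rushed result could dismiss a useful diet because too few dural cells survived to reveal its effect. Copying the colon workflow invites this, since stimulating digested dura reportedly lowers viability considerably.

1. **Check the handling on spare tissue.** Support for the order below is anecdotal, so compare it with digesting first, looking at viability, live T cell numbers and IL-17A signal.
2. **Put each dura into stimulation medium unbroken.** Delaying digestion is the step intended to protect survival. Culture for 4 hours at 37°C with 5% CO₂ in HEPES-buffered RPMI, 10% serum, brefeldin A, 20 ng/mL PMA and 1 µg/mL ionomycin.
3. **Dissociate once stimulation ends, since cytometry needs single cells.** Apply 2.5 mg/mL collagenase D with 125 µg/mL DNase I at 37°C for 30 minutes, then filter, wash and stain.
4. **Inspect counts before recommending anything.** A 10% reading from 100 cells carries roughly three points of counting error, so sparse samples may leave the decision open.
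5. **Compare diets within each organ.** Colon is still stimulated in suspension, so differences between organs could partly reflect preparation.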